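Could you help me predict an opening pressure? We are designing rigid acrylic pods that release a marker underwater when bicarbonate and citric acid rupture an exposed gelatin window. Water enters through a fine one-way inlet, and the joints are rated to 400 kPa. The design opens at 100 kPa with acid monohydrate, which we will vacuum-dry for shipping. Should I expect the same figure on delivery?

Leaking joints are the usual worry, but yours are rated to four times the working pressure. I would look instead at the window, which gets wet before it is fully loaded. A material that softens in water has no single breaking pressure: the longer the load takes to arrive, the less is needed.

Your inlet admits water slowly, so removing the acid's crystal water may delay the gas and lengthen the window's soak. In lacquered gelatin capsules, drying the acid lowers burst pressure by more than half, probably for this reason. I can't transfer that size to acrylic pods, but I suspect yours will open late and below 100 kPa, tempting you to blame the gelatin.

Record pressure against time in five pods with dried acid and five with undried. Later, weaker bursts in the dried set would support the suspicion. In that case, for a journey of about three days, keep the monohydrate, assemble and foil-pouch at 15–19% relative humidity, and retest on arrival. If the acid must be dried, shield the window from water until the pressure has built.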